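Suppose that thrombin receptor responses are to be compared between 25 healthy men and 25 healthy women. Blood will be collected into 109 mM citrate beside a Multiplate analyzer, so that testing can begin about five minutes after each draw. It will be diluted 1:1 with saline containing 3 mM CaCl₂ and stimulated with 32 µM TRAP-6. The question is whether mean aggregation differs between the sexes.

The five-minute interval is what matters here. Because citrate chelates calcium, adding calcium seems bound to help, and from 30 minutes onward it gives about 20 units more than plain saline. At five minutes, however, it gives about 20 units less. The response with calcium is then about 30% below its 30-minute value, whereas the response with saline has already reached its later level. The cause is unknown. If one group's tubes happened to wait half an hour, timing could pass for a sex difference.

Where tubes can be chosen, use hirudin with plain saline, which gives the highest responses and dips only about 10% early on. Count platelets in EDTA, since they clump in hirudin, and never pool hirudin and citrate values.

If citrate must be tested at five minutes, plain 154 mM NaCl gives the larger response and needs its own reference range. Nothing in this comparison demands such speed. Keep the calcium diluent, record each draw time, and test both sexes at one fixed interval between 30 and 120 minutes.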